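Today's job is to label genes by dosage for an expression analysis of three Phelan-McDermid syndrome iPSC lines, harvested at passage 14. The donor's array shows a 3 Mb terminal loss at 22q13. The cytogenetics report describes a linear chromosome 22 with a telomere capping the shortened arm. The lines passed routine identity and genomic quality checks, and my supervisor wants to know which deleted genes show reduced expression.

Can I carry the donor's breakpoints over? That would be unsafe if this loss sat on a ring, because sister chromatid exchange can leave rings interlocked or dicentric, and their content can change while banding still shows a ring. Each line would then need an array from the RNA harvest.

But this chromosome 22 is linear and capped, so that mechanism does not apply, and routine checks have passed. I will label genes inside the donor's deletion as one-copy, label the rest of the chromosome two-copy, and compare expression with controls.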